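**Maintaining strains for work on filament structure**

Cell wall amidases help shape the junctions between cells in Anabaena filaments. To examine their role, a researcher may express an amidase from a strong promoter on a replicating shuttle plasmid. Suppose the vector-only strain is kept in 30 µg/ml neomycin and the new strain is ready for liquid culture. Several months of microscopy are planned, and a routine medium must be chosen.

Allow for a working dose near one tenth of the vector's. Surplus amidase can damage cells, and stronger selection is thought to favor extra plasmid copies, so even a fivefold cut may fall short. Start at 2 µg/ml and test halvings from 30 to about 1 µg/ml. Passage each culture repeatedly, since initial growth can occur at roughly quadruple the sustainable concentration. At every passage, pellet a sample. Blue liquid above the pellet signals lysis. Keep a dose that preserves both growth and plasmid without lysis. These proportions rest on little evidence, from another species, so trust your own series.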